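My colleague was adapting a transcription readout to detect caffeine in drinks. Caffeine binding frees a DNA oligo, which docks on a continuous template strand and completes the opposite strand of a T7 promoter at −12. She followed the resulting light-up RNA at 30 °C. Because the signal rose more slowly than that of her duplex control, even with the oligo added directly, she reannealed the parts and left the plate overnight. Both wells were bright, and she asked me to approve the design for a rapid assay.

I would change the strand layout before approving it. Her activator leaves a nick in the non-template strand, and at −12 that can be expected to make the response take about twice as long. Reannealing cannot remove a penalty that a correctly assembled promoter also pays. Nor do the bright wells show that anything improved, because fast and slow reactions look alike once the readout saturates.

Moving the nick to the template strand should recover most of the speed. The docking arm, promoter and reporter region should all lie on one unbroken non-template oligo. Its partner should cover the reporter region and the promoter, stopping with its 3′ end at −12. The released oligo must then be redesigned to grip the arm and fill in the rest of the template strand.

She should test the old and new versions by adding activator directly, at least equimolar to the gene, beside an intact promoter and wells without activator. With the transcript and enzyme batch held constant, early slopes will show the gain. Twofold is only a starting estimate, because the supporting evidence is indirect and a template nick may still carry a small cost.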